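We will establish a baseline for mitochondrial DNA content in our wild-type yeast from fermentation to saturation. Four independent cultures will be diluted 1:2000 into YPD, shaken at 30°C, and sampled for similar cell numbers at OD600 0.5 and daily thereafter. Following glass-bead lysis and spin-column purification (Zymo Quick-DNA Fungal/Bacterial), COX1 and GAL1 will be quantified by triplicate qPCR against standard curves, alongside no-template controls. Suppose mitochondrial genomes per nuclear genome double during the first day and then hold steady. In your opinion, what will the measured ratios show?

Let's follow a cell from the inoculum. It wakes in fresh glucose and, after a 1:2000 dilution, divides roughly six or seven times before reaching OD600 0.5. That largely dilutes out its stationary-phase history, so our first sample represents fermenting cells. Over the next day, it exhausts the glucose, switches to ethanol, slows down and toughens its wall. When we harvest it, a few minutes in a pellet will deprive it of oxygen and alter its transcripts, but that is far too brief to change its genome counts appreciably.

Next it meets the beads, and we should ask whether older cells yield their two genomes in different proportions. Their tougher walls may reduce lysis, but an unbroken cell withholds both COX1 and GAL1, lowering yield without changing the ratio. Once a cell breaks, beating and chaotropic buffer disrupt both nucleus and mitochondria. Both genomes reach the silica as sheared fragments, generally much longer than our amplicons and well within the size range that binds.

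Could the AT-rich mitochondrial DNA still be recovered a little differently? It could, but a constant bias cancels when we compare timepoints. To erase a doubling, its recovery relative to nuclear DNA would have to halve specifically in older cultures. With mechanical lysis of whole cells, similar inputs and no organelle separation, we have little reason to expect a shift that large. Dividing cells also carry extra nuclear DNA, but our supposed doubling is already defined per nuclear genome, which GAL1 tracks reasonably well.

We should therefore see the COX1/GAL1 ratio rise about twofold between OD600 0.5 and the first daily sample, then hold steady within ordinary qPCR scatter. That is about a one-cycle shift between the targets. Daily sampling won't show when during that first day the rise occurred, but the plan should give us the baseline we want.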